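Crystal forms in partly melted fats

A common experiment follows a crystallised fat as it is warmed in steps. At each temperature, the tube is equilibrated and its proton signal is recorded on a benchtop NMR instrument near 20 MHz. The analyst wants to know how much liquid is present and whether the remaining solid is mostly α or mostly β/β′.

The telling detail is that β/β′ may be present. One damped sinc cannot capture its signal, so an α Gaussian absorbs the remainder and can falsely dominate. Instead, record 100 µs of free induction decay plus CPMG echoes. Fit non-negative amplitudes to distributions of α Gaussians, exp[−½(t/T)²], restricted to 11–13 µs; β/β′ Gaussian-damped sincs (0.145–0.190 rad/µs, damping fixed near 0.063 µs⁻¹); and exponentials for additional β/β′ (17–45 µs), semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s). Divide each class's sum by the total. Validation is limited, so confirm these approximate fractions by diffraction.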